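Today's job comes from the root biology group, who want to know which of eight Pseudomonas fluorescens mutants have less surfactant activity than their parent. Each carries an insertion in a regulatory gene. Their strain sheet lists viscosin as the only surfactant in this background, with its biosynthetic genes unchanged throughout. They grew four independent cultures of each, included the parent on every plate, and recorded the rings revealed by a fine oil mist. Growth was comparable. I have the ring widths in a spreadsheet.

Can I take a thin ring to mean low activity? I would hesitate if the strains made chemically different surfactants. One product might move readily over the plate while another stayed with the cells, and the ring order could then differ from the order of activity in the colonies. More replicates would only repeat that bias. I would need to check how well a water extract of each colony spreads as a drop.

The strain sheet settles the question. These are regulatory mutants of a single parent, and every ring comes from viscosin. I am comparing one molecule with itself on the same medium, so the ordinary reading is appropriate and I see no reason to request more bench work.

My plan is to confirm that the widths were taken from the colony margin outward, subtract the parent's width on the same plate from each mutant's, and summarize those differences over the four cultures. I will report a mutant as reduced when its shortfall exceeds replicate error. Those within error will be listed as indistinguishable from the parent.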